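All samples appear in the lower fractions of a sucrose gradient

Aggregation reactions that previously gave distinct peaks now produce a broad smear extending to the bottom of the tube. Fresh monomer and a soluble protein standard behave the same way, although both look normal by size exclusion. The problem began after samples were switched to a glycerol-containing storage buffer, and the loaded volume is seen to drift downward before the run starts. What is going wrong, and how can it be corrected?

The glycerol has made the samples denser than the top of the gradient, so they sink and mix before centrifugation begins. This carries protein downward regardless of size, which explains why the monomer and standard also smear despite normal size exclusion profiles.

Any of three changes will restore a stable loading zone:

1. Remove the glycerol, preferably by returning to the original buffer. Existing soluble stocks can go through a spin desalting column. Dialyze aggregation reactions instead, because columns can trap fibrils.
2. Dilute with glycerol-free buffer until the sample is clearly lighter than the top layer. As a guide, 10% glycerol is about as dense as 6% sucrose, so aim for 5% or less over 10% sucrose. Load promptly, since dilution can dissociate oligomers, and keep the load to about 2 to 3% of the gradient volume.
3. If the glycerol must stay, include the same concentration throughout the gradient. The added viscosity will require a longer run and recalibration with standards.

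Before using more sample, layer some of the corrected buffer with a trace of bromophenol blue onto a spare gradient. It should remain as a sharp band on top for several minutes. Then run the soluble standard and confirm that it returns to the upper fractions. Repeat the affected runs, as their fraction positions do not reflect aggregate size.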